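Does covering a specimen in reagent mean that the reagent gets inside? In chromosome mapping, thick sections of fixed liver are digested well by micrococcal nuclease but poorly by MboI, possibly because this larger enzyme moves less freely through cross-linked tissue. Success with one cannot vouch for the other.

In fungal magnetic resonance, a signal-enhancing radical can leave cell walls unenhanced however long they soak. Grinding them in the solution works, probably by bringing it close to the packed polymers. In each case the target is there, and delivery appears to be what fails.

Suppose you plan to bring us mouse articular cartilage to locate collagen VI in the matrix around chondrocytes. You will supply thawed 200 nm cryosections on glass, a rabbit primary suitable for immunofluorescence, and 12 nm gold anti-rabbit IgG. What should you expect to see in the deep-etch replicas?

You too would be relying on a small reagent's performance to predict a large one's inside a tight network, where size can decide entry. Your fluorescent secondary resembles the smaller nuclease, the gold resembles MboI, and cartilage takes the place of fixed liver or fungal wall. We would suspect sparse labelling, which could make a continuous collagen layer look broken. Your sections are already thin, and grinding would sacrifice location, so neither of those remedies transfers.

In glomerular basement membrane, gold secondaries can barely label agrin that fluoresces well, probably because they penetrate poorly. An unconjugated bridging antibody improves this, although the evidence is qualitative and does not cover cartilage.

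Please plan for three layers, with a two-layer section alongside to test the benefit. Block in 2% IgG-free BSA without goat serum, and apply the primary overnight at 4°C. Try unconjugated goat anti-rabbit for two to three hours, then gold anti-goat at about 1:15 for two hours. Wash between layers and include no-primary and no-bridge controls.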